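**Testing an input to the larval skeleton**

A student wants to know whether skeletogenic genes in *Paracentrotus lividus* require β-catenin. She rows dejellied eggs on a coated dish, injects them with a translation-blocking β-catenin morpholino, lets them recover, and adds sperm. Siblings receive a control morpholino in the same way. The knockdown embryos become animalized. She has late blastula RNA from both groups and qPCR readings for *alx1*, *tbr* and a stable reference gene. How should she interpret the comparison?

The ordinary comparison of knockdown with control answers her question.

Such a comparison can mislead when the morpholino enters after sperm. Fertilization sets off a burst of β-catenin translation, and a morpholino cannot remove the resulting protein. In this species, about 20 minutes of production activates skeletogenic genes at roughly control qPCR levels, even though the embryo goes on to become animalized. Genes that need β-catenin then appear not to. This student injected before adding sperm, so the block was in place when the burst would have begun. She needs no additional timing series.

For each sample, subtract the reference Ct from the target Ct to obtain ΔCt. Subtract the control ΔCt from the knockdown ΔCt to obtain ΔΔCt. Provided amplification efficiencies are close to 100%, relative expression is 2^(−ΔΔCt). Calculate this separately for each batch of siblings.

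Expect both transcripts to be largely lost. With the usual specificity controls, a reproducible fall of more than twofold supports dependence on β-catenin, although it does not establish direct regulation.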